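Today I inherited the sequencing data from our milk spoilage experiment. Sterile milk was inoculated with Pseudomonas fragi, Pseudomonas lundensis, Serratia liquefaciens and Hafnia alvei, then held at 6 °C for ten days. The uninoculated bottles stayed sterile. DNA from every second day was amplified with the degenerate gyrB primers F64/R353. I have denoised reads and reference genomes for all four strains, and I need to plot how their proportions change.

These primers make me think of parE, which they also amplify in Firmicutes. In organisms such as Carnobacterium it provides most of the reads, so the two genes have to be summed to avoid a severalfold undercount.

My bottles contain four Proteobacteria, however, and that group yields only gyrB with this pair. There is no second product to recover. I will match the reads to the four gyrB references, divide each species' count by the bottle's total gyrB count, and plot those proportions against storage time as planned.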